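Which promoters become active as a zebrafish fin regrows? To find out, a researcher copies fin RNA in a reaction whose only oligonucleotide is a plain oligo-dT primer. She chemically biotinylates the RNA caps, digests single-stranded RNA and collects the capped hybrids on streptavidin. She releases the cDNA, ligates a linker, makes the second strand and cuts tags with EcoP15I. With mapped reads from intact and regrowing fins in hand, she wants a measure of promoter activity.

A molecule is counted only if it survives every selection. With a biotinylated template-switching oligo present, copied oligo-dT primer might gain both biotin and a PCR handle, passing as a tag. That untested mechanism is the rationale for adding 5′ biotin-TEG to the primer too.

Her reaction contained no switching oligo, so her plain primer is fine. Each captured transcript supplies one tag, whatever its length. A promoter's share of tags therefore estimates its share of transcripts, giving activity = 1,000,000 × promoter tags / all mapped tags.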